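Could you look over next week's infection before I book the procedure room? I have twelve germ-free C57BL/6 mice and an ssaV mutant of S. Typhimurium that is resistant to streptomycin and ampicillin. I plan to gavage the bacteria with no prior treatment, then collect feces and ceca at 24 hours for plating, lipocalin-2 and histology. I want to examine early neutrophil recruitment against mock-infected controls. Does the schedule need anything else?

Your schedule can stand. With a SPI-2 mutant and a one-day endpoint, the thing to check is the resident microbiota. In specific-pathogen-free mice, the community left after streptomycin can allow dense colonization with very little early colitis, and ampicillin is then the more reliable pretreatment for a resistant strain. Your mice are germ-free, so they have no such community and no colonization resistance to remove. Neither antibiotic would add anything.

Confirm germ-free status as usual and collect baseline pellets just before dosing. Give your standard oral inoculum, give the controls vehicle, and house the two groups separately under sterile conditions. Balance them for age and sex.

At 24 hours, plate feces, measure lipocalin-2 and fix cecal tissue for blinded scoring. Your mutant retains SPI-1, so you can expect it to drive early inflammation in these animals. Look for heavy colonization and a rise in lipocalin-2 from a low baseline to well above 200 ng/g, supported by histology. You can then compare neutrophil recruitment with the mock group as planned.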